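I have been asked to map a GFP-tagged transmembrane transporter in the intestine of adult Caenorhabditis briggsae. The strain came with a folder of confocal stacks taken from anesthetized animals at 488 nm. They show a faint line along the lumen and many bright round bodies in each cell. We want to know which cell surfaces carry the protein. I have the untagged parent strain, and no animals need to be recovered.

Those bodies may be gut granules, which glow without any tag. Raising the laser power would brighten them along with my transporter.

In adult C. elegans, a brief exposure to 95°C water nearly abolishes this glow at 488 and 561 nm, while membrane-anchored reporters generally stay bright and in place. The evidence is a small set of images, and I cannot assume it carries over to C. briggsae, so I need a pilot.

I will rinse young adults, remove most of the liquid, and add about 1 ml of 95°C water without anesthetic or fixative. I will try a few seconds to a minute, cool promptly, and keep the shortest exposure that works.

Untagged animals will tell me how much gut signal remains: (fixed − background)/(live − background) should be far below one. Tagged animals, imaged live and fixed at identical settings, will show whether pattern and brightness survive between the granules. Heat rounds the lumen, so I will describe its shape from live animals. A soluble or peripheral membrane protein would have needed live imaging throughout.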